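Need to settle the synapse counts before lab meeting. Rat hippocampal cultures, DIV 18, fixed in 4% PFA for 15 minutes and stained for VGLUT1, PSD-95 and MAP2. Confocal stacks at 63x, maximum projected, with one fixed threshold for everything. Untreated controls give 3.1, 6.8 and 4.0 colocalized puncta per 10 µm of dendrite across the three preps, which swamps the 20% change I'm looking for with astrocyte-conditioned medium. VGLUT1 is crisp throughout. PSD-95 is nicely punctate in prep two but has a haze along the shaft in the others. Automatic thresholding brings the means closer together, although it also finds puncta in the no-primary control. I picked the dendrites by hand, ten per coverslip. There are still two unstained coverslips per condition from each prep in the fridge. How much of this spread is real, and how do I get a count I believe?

My bet is that much of the spread comes from PSD-95 detection, since your only cleanly stained prep also gives the highest count. Preps can really differ twofold, but these images can't tell you how much yours do.

- The likeliest cause is poor epitope access. Fifteen minutes in PFA can mask PSD-95 within the dense postsynaptic structure, leaving weak puncta against shaft haze.
- Thresholding compounds this. A fixed cutoff ignores staining differences, while automatic methods will split pure noise into objects.
- Preps one and three may also be less mature, with more diffuse PSD-95.

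Before lab meeting, count VGLUT1 alone along MAP2 in your existing images. Similar densities across preps point to PSD-95 staining or clustering. If VGLUT1 also follows the 3.1, 6.8 and 4.0 pattern, much of the spread is probably biological.

Then recount in single planes or 3D, because projection adds haze and false overlaps. Subtract local background and use a size filter, with one threshold per prep applied to both conditions and a floor that leaves the no-primary control nearly empty. Estimate chance overlap by shifting one channel about 2 µm along the dendrite. Choose dendrites blind, using only MAP2, at a consistent distance from the soma.

Use one spare control coverslip from a hazy prep to try antigen retrieval, starting with 10 mM citrate, pH 6, at 80 °C for 15 minutes. If puncta emerge, masking is supported. Stain one coverslip per condition from every prep together for VGLUT1, Homer1 and MAP2, since Homer1 generally tolerates PFA well. That is the count I'd trust most. For future PSD-95 staining, try 8 to 10 minutes in PFA or methanol at −20 °C.

Present treated over control within each prep, showing all three ratios, because baseline spread matters much less in a paired comparison. Your n is three, so call a 20% effect preliminary and use the scatter in those ratios to plan further preps.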